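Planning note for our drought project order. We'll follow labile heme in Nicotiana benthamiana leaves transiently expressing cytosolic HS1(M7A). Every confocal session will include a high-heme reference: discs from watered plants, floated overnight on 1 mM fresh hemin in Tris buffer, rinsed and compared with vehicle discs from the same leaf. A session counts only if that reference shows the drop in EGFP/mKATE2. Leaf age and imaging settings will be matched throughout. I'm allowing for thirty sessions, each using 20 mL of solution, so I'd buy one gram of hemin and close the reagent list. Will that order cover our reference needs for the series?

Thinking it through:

Thirty sessions at 20 mL require 600 mL of 1 mM hemin. At about 652 g per mole, that is roughly 0.39 g, so one gram leaves ample room for fresh preparation and waste. The usual expectation is that such a large dose will load the sensor and quench EGFP.

Suppose, though, that the treated discs look just like the vehicle discs. A sensor already saturated at rest could explain that, but the weaker binding of M7A makes this less likely. Leaf age and imaging differences are covered by the matching. Delivery is harder to dismiss. Hemin aggregates in aqueous buffer and sticks to surfaces, and in a floating disc it must pass the cuticle or spread inward from the cut edge, then cross cell walls and the plasma membrane. A concentrated bath could therefore stain the tissue while barely changing cytosolic heme in the intact cells being imaged. Overnight exposure helps, but also allows time for degradation of whatever enters.

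A weak or absent response thus seems a substantial risk, though not a certainty, since results on whether bathing leaf discs in hemin shifts the sensor differ between labs. Because every session depends on that response, it could disqualify the whole series even with a working sensor. Feeding 5-aminolevulinic acid offers another route, since this small, soluble precursor readily enters leaf tissue and drives tetrapyrrole synthesis from within. It also causes photosensitizing intermediates to accumulate, so incubation belongs in darkness.

One gram covers the planned volume, but the reagent list should stay open. Add 5-aminolevulinic acid and run one pilot comparing it with hemin and vehicle, imaging away from the cut edges and including treated discs without sensor to reveal porphyrin fluorescence in the red channel. Close the order once one treatment gives a reproducible drop.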